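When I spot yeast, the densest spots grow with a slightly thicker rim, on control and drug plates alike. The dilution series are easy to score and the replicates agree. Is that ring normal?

Yes, that ring is normal. As a spot dries, liquid flows toward its edge and carries cells with it, which is the coffee ring effect. Cells at the rim also have better access to fresh nutrients, so they keep growing after the crowded center slows down. Both effects show most in the densest spots.

Since it appears on control and drug plates alike and your replicates agree, you don't need to change anything. Keep scoring by how far down the dilution series growth persists, comparing strains on the same plate.

If you want more even spots for a figure, these can help:

- Let the plates dry for a day or two at room temperature so that the drops soak in promptly.
- Spot about 3 µL, resuspending the cells just beforehand.
- Photograph a little earlier, before the densest spots overgrow.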